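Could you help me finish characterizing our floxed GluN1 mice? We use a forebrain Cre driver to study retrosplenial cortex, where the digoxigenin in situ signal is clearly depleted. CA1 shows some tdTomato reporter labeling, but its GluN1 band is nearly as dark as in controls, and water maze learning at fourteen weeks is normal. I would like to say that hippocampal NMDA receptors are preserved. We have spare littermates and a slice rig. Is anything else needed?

Yes, you need to count the CA1 neurons that still have NMDA currents. A dark band could hide loss in something like half of them, because the stain is nonlinear and intact cells probably mask deleted ones. Those intact cells might also handle the maze. That proportion is poorly established, so measure yours.

1. Use several fourteen-week-old mutants and floxed controls, sampling CA1 and any other labeled subfield. Red fluorescence alone does not prove that both alleles are gone.
2. Hold pyramidal cells near −77 mV in magnesium-free solution with GABA receptor blockers and 15 µM glycine, and collect spontaneous events.
3. Wash in 20 µM NBQX. Surviving slow events that vanish in 50 µM D-AP5 make a cell positive. Exclusively fast events that vanish in NBQX make it negative.
4. Trust the scores only if virtually all controls are positive and the negatives had clear baseline activity.
5. Give negatives over total, with mouse numbers and an exact binomial interval, allowing for cells sharing a mouse.

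Meanwhile, write that maze performance was preserved and that substantial mosaic deletion in CA1 remains possible and untested.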